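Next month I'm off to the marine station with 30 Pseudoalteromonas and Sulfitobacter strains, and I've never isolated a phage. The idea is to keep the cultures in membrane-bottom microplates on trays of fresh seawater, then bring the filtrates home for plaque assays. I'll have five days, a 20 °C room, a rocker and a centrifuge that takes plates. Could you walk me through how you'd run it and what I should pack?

I'd run one 48 to 72 hour enrichment and bring seawater home as a backup. Rehearse beforehand, ideally with a known phage and host, and check that all your strains make good lawns.

On day one, start cultures in marine broth. On day two, dilute them about 1:50 into half-strength broth and load 200 µL per well in sterile, hydrophilic 0.2 µm plates with the underdrains removed. Use duplicate wells and medium blanks, with one plate per water source. Rock pools, seaweed washings and harbour water give useful variety.

Seal every well with adhesive PCR film. Loosely lidded wells can lose liquid even while touching seawater, lowering phage yield, and breathable film may do the same. Phages still diffuse in and aerobic hosts generally cope, but check that yours grow sealed when you rehearse. Support the plates so the membranes touch the seawater without trapped bubbles, and rock gently inside a humid box. Change the seawater daily.

On day four, or early on day five for slow growers, transfer the cultures to fresh filter plates with underdrains intact and spin into sterile collection plates at about 1,000 to 2,000 × g for ten minutes, within the plate's rating. Seal the filtrates and keep them cold and dark, without freezing.

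I'd pack the following:

- Take duplicate sets of strains on agar, marine broth, culture tubes and sterile artificial seawater.
- Bring twice the filter and collection plates you expect to need, and confirm that the stack fits their centrifuge.
- Include trays, supports, lidded boxes, sampling bottles, adhesive PCR film and leakproof seals.
- Add a multichannel, filter tips, reservoirs, gloves, disinfectant, syringes, 0.45 µm filters and a cool box.

At home, mix 200 µL of growing host with 3 to 4 mL of 0.4% marine top agar at about 42 °C, pouring immediately because these strains can be heat sensitive. Spot 5 µL of tenfold filtrate dilutions and watch for up to five days at 20 °C. Look for separate plaques, since Pseudoalteromonas can make inhibitors that clear undiluted spots. Pick and replate each three times.

For hosts that yield nothing, try flask enrichments using a litre of filtered seawater saved from each site.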